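A formulation scientist would naturally assume that round droplets of drug, with a Raman band matching the melted compound, are amorphous. I've been reading that an unfamiliar crystal form can have the same band and even keep the round outline, so crystals get entered as amorphous material.

Geneticists meet something similar when a knockout still gives an RT-PCR product of normal length. A spliced copy of the gene, lodged elsewhere in the genome and transcribed, retains both primer sites and makes the deleted gene seem active. In each case the property measured belongs to two things, and only the familiar one is counted.

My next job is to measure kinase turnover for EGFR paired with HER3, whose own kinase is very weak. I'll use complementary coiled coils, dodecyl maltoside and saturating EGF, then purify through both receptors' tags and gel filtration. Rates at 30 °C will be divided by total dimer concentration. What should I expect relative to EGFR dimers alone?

I would be naming a sample from its elution position when its ingredients can build another object of that size. The peak is my Raman band or PCR product, and EGF-bound EGFR homodimer is the uncounted contributor. If it is there, I expect a rate pulled towards the EGFR-only value, and I'd wrongly conclude that changing partners matters less than it does. An equal mixture of independent enzymes would halve the difference.

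I can only suspect this for HER3. With HER2, thin evidence shows that coils, both affinity steps and sizing can leave about that mixture, for reasons nobody has established. So before interpreting rates, I'll obtain the EGFR:HER3 molar ratio R by calibrated fluorescence, across the peak and in the final pool. If there are just two species, 2/(R + 1) gives the heterodimer fraction, and a matched EGFR-only assay should let me estimate each contribution.

Swapping EGFR's dimerization arm, precursor residues 266–281, for a flexible linker disrupts homodimers while leaving HER2 binding and phosphorylation intact. HER3 may not tolerate that change, so I'll test pairing by pull-down and remeasure composition before using the variant as my comparison.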